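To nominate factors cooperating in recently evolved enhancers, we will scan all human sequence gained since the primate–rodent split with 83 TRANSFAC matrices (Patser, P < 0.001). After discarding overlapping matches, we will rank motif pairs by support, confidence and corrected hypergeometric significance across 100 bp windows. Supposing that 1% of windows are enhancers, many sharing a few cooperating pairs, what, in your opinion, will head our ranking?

Your first step, selecting sequence gained since the primate–rodent split, does more than select young DNA. It largely selects transposon insertions, especially Alu and L1, and your plan includes no repeat masking. Alu alone has over a million copies and makes up about a tenth of the genome, so its share of your input will be considerably larger.

The matrices then meet nearly the same sequence over and over. At P < 0.001, a motif matches roughly 10–20% of random 100 bp windows, depending on strand handling, so a 300 bp Alu consensus will contain matches to many of your 83 matrices. Its descendants inherit those matches at fixed spacings, and the windows package them as recurring pairs. Discarding overlaps stops two similar matrices from counting one site twice, but leaves these neighbouring matches untouched.

Your statistics all reward that pattern. Copy number raises support, inherited linkage raises confidence, and the hypergeometric test treats related copies as independent evidence. Multiple-testing correction won't remove the effect. Even a pair present in half your enhancers gains only 0.5% support. If, roughly, Alu supplies a quarter of your windows and a pair survives in a fifth of those, it gains 5%, ten times as much. Some repeats do become enhancers, but these counts cannot distinguish them from the inactive majority.

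I expect your ranking to be headed by pairs embedded in Alu, followed by pairs from L1 and low-complexity tracts, with the cooperating pairs buried below. Check the leading pairs against RepeatMasker annotations and repeat consensus sequences, then rank the non-repetitive sequence separately against a GC-matched background. Since masking will remove much of your input, also compare copies carrying enhancer marks with inactive copies of the same subfamily. That gives you a way to find cooperation within repeat-derived enhancers.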